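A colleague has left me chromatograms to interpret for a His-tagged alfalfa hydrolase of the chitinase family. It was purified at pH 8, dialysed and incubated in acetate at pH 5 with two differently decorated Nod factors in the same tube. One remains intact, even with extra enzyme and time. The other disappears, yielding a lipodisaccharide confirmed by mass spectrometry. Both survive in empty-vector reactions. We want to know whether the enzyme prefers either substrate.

Dismissing the intact peak as a preparation artefact would throw away a real substrate preference. I would distrust a negative if the only evidence of activity were digestion of chitin oligomers, since routine purification and an acidic assay can leave that visible while concealing Nod factor cleavage. That calls for extraction at pH 7.5, immediate glycerol and neutralisation, and a fresh assay at pH 7.

Here, though, a Nod factor was cleaved in the very same tube. This preparation plainly works on this class of substrate at pH 5, as some related hydrolases do. Certain Nod factor structures simply resist certain enzymes, so I have no reason to redesign the purification.

I'll integrate both substrate peaks against the empty-vector controls and check that product formation accounts for the loss. Any rates I quote will come from time points below 25% conversion, repeated across independent purifications. My conclusion will be that the enzyme prefers the cleaved Nod factor at pH 5, with a detection limit stated for the other.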